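A diatom with no orange glow is easily scored as lacking its symbiont, Richelia. Yet in some North Pacific blooms of Hemiaulus hauckii, the symbiont fluoresces red, for unknown reasons, and on filters is lost among the host's red chloroplasts. Crushing live cells on glass reveals it by shape. Whenever one trait stands for an organism, individuals without it are recorded as absent.

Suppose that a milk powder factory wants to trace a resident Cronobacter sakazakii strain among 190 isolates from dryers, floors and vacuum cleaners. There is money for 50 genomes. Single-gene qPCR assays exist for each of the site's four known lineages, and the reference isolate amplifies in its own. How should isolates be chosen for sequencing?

Each assay, like the orange glow, identifies by one trait. Relatives lacking the gene would resemble the red symbionts, and sequencing only positives would shrink the strain's apparent range. In Cronobacter this is only a suspicion. In Listeria monocytogenes, however, the marker lmo1118 can be present in some members of a CC9 clone and missing from near-identical ones, so an amplifying reference cannot justify discarding negatives.

Exclude an isolate only when it clearly belongs elsewhere. Set each cycle threshold cutoff with known local positives and negatives at similar DNA concentrations. Run the target assay, then test its negatives for the other lineages, commonest first. Confirm the species of those left unassigned and sequence them, giving the remaining places to target positives. Judge matches by genome-wide distance, and search the reads of any qPCR-negative match to learn whether the gene is really missing.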